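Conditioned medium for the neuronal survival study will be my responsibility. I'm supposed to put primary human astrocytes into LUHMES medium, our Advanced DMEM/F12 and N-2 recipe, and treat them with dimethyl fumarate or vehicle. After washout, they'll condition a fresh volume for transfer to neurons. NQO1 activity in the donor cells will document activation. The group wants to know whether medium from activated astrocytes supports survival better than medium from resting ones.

Ordinarily I'd condition in whatever the neurons like and call the vehicle flasks resting, but here those flasks won't be at rest. This recipe itself increases Nrf2-dependent NQO1 activity in primary human astrocytes, with no neurons present. Setting vehicle to one would hide that, and equal survival would be hard to interpret.

Whether my donors can still be induced on top of that baseline is something I have to measure. I'll split them among maintenance medium, LUHMES medium and Neurobasal/B-27 (1× B-27, 20 mM KCl, 2.5 mM L-glutamine, 1:100 penicillin/streptomycin), wait 24 hours, and treat for another 30 with 10 nM CDDO-Me or 0.1% DMSO. Then I'll compare actual dicoumarol-sensitive activities, loading both 1 and 2 µg protein to see whether the lysate needs diluting.

If LUHMES medium keeps the response, I can use it and report its baseline. If it loses the response, I won't pick through supplements. I'll move the donors to Neurobasal/B-27, where 40 µM dimethyl fumarate induces NQO1 after a day's pre-incubation, and give control neurons the same medium unconditioned.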